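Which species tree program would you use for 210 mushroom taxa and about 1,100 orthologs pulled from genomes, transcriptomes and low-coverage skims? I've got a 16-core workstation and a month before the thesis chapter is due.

I'd use weighted ASTRAL, from the ASTER package, on gene trees from IQ-TREE. It tolerates moderate numbers of missing taxa and downweights poorly supported branches, which helps with the noisy trees that skims produce. The species tree step should take minutes to hours, so most of your computing goes into the gene trees.

Align with MAFFT and trim lightly with ClipKIT or trimAl. Use amino acids if you span families or orders, and nucleotides if you are mostly within a genus. Remove sequences covering less than about a third to a half of their alignment, since fragments do more harm than absences, and keep loci with at least half the taxa. If the skims force you to use much sparser loci, with scattered absences of roughly 80 percent or more, weighted ASTRAL may lose its advantage, so compare it with Asteroid, ASTER's unweighted ASTRAL and ASTRAL-III. Check the transcriptomes for duplicate isoforms and the skims for contaminants, as fruiting bodies often carry molds and yeasts.

Run 16 single-threaded IQ-TREE jobs at once, with 1,000 ultrafast bootstraps and model selection limited to a few candidates, such as LG, WAG and JTT for proteins. Expect days to a week or so, but time 20 loci first. If that projects beyond ten days, fix the model at LG+G and use aBayes support instead. Screen the trees with TreeShrink for suspiciously long branches before summarizing them.

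For comparison, run a partitioned concatenated analysis in IQ-TREE, which also gives you branch lengths in substitutions and can do better when individual genes are weak. The full protein matrix may exceed your memory, so use the 200 or so most complete, informative loci. ASTRAL-Pro is the better choice if many of your orthologs turn out to be multicopy. Full Bayesian coalescent methods won't finish at this scale.

Allow one week for cleaning, one for gene trees and one for comparisons, leaving the last for writing. Early on, color the tips of a rough tree by data type. If skims or transcriptomes cluster together against taxonomic expectation, tighten the filtering before you start the long runs.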